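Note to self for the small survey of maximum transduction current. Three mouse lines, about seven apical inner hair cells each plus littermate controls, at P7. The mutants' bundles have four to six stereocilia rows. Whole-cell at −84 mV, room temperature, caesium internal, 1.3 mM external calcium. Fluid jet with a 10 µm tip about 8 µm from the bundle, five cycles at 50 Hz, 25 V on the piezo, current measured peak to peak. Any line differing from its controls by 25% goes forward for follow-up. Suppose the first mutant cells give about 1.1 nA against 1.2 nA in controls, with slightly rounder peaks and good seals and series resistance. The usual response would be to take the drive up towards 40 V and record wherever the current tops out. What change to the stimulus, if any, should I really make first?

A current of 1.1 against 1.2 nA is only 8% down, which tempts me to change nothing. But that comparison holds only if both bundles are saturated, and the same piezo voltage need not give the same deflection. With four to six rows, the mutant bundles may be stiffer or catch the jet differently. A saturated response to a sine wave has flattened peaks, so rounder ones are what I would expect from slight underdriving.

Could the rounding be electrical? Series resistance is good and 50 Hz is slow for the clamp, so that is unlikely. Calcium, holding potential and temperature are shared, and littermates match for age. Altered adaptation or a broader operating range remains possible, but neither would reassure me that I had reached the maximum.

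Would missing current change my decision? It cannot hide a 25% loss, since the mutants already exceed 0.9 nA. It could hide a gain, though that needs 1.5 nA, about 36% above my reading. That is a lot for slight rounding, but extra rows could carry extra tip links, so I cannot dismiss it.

Would a current that tops out on the way to 40 V answer this? It could mean that every channel is open, that some rows are still barely moving, or that I am losing links as fast as I recruit others. Returning to 25 V could expose damage, but only after spoiling the cell, and would say nothing about rows I never reached. I could end up discarding a line whose true current is larger.

Logic shows me that ambiguity without showing which outcome is likely or what avoids it. The rest depends on experimental results, from a limited range of mutants. Bundles with extra rows can split under a stronger sinusoid while still incompletely recruited, whereas a sustained push towards the tallest row can leave them intact and enlarge the response to an unchanged sinusoid.

My first change will therefore be to keep 25 V and record a burst, an excitatory step and an identical burst in both genotypes. I will start the step at roughly 6 V for 100 ms and raise it gently until the second response stops growing, rejecting sweeps after any row separation. If the second response exceeds the first, 1.1 nA was an underestimate. I will report their ratio and compare lines on the largest reproducible current, treating it as a lower bound wherever the peaks stay rounded.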